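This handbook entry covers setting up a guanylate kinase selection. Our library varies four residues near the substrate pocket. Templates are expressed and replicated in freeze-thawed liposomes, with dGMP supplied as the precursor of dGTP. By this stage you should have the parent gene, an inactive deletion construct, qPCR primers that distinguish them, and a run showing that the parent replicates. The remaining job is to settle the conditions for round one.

1. Prepare DOPC/DOPE/DOPG/18:1 cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, plus a cholesterol-free comparison. Ordinary expression membranes can let even charged nucleotides reach inactive neighbors, which single-template loading cannot prevent. Cholesterol lowers permeability.

2. Encapsulate parent and deletion separately, so that shared compartments cannot explain the outcome.

3. After the last thaw, set up each population alone and a 1:1 mixture, in replicate. Mixing earlier could exchange their contents. Add external DNase to remove unencapsulated templates.

4. Calculate each template's amplification as A = E^(Ct_start − Ct_end), where E is the per-cycle amplification factor. A deletion that gains more in the mixture than alone indicates cross-feeding. This is the decisive control.

5. Keep the membrane with the best A_parent/A_deletion in the mixture and adequate parent recovery. Check this yourself, because 30% gives only partial protection and the optimum is unknown. If feeding stays high, try diluting or sequestering escaped product and retest.

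6. Confirm enrichment with premixed templates before loading the library. A drop suggests co-encapsulation, so lower the DNA concentration.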